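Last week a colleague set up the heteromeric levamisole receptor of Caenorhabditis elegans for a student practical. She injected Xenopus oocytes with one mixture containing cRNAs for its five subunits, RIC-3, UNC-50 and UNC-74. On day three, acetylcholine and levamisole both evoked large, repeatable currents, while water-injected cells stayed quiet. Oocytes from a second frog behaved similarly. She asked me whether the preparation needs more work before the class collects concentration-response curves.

The preparation is ready, and she should keep her mixture as it is.

Injecting several accessory proteins together becomes a concern when someone is trying to rescue a silent receptor whose requirements are unknown. Candidates that help separately can shrink or abolish the current when pooled, so a blank recording can hide a useful helper. In that case, each candidate should be added to receptor plus RIC-3 on its own, and a combination kept only if it beats the best single addition.

Her receptor, however, is the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are the established set. It responds well in two batches, so there is no negative result to explain. Splitting the set would use up oocytes and would probably cost her much of the current.

The class can record on day three, apply a range of levamisole concentrations with thorough washes, and normalize each response to a reference acetylcholine application in the same cell. They can then fit their curves in the ordinary way.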